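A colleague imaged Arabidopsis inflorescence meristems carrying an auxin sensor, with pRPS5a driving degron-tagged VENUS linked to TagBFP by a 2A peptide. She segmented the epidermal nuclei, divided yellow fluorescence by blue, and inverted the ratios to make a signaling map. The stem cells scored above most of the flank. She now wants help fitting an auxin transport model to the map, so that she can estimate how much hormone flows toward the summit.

The fit should wait, because it could invent transport to explain a reporter artifact. Even without a degron, pRPS5a-driven VENUS-2A-TagBFP gives a lower ratio at the meristem center, so her map may overstate stem-cell signaling.

She should image a matched nondegradable line identically, divide each control meristem's ratios by its peripheral median, and average across plants by position. Dividing her sensor ratios by this baseline before inverting them gives the map to fit. That correction is unvalidated and assumes both lines share one proportional bias, so any remaining central peak deserves independent confirmation.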